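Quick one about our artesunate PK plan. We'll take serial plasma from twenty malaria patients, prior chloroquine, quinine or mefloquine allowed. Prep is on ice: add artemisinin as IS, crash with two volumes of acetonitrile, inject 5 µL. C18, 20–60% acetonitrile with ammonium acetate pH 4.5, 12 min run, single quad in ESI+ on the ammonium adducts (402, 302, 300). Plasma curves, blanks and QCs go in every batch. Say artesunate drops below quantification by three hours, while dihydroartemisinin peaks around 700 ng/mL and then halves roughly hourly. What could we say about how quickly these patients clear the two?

An artesunate molecule entering the circulation is hydrolysed to dihydroartemisinin within minutes, and that product is then removed mainly by glucuronidation. A molecule caught in a blood sample can keep hydrolysing, which would understate the parent and inflate the metabolite. However, ice slows the reaction greatly and acetonitrile removes the esterases. To fake disappearance by three hours, handling would have to destroy most of the artesunate present, which is unlikely with promptly chilled and separated blood.

In the tube, either molecule may also meet haem iron, which cleaves the peroxide bridge, particularly when organic solvent is added to haemolysed plasma. Visibly haemolysed samples therefore deserve a flag, since QCs in healthy plasma would not reproduce that loss. Cold limits it, though, and the internal standard has the same bridge, so serious degradation should show as a falling artemisinin response. A constant fractional loss would leave the half-life unchanged. Creating the observed slope would require recovery to worsen about twofold with each successive sampling hour.

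At the electrospray source, the molecules might compete with chloroquine, quinine or mefloquine. Those drugs give protonated ions at about 320, 325 and 379, away from the monitored masses, and suppression would require co-elution on the gradient. Even then, their half-lives run from roughly half a day to weeks, so their effect would be nearly constant across a few hours of one patient's samples. It could shift the concentrations somewhat, but could hardly generate hourly halving.

The profiles would therefore support rapid clearance of both compounds. Artesunate is essentially gone within three hours, consistent with fast conversion, although its half-life needs several quantifiable early points. Dihydroartemisinin has an apparent half-life of about one hour, a rate constant near 0.7 per hour, leaving roughly 45 ng/mL four hours after the peak. Clearance in litres per hour additionally requires dose and AUC, and would be CL/F unless dosing was intravenous.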